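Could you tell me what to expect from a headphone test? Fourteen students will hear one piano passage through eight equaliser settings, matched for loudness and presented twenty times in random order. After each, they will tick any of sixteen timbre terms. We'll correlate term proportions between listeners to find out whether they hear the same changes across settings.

The usual fear is that volume differences will drive the judgements, but your loudness matching deals with that.

I am more concerned that the analysis treats a category as meaning the same thing to everyone. When people sort experiences under names of their own choosing, identical distinctions can produce records that hardly overlap.

A treble boost might take one student from "warm" to "bright", and another from "muffled" to "crisp". If your students differ like this, the correlation will come out low, and you will attribute to their hearing what belongs to their language.

Term-by-term correlations can fall far below the real agreement about change, even after each term's baseline is removed, because the shifts sit in different columns. To find out whether yours do, build a setting-by-term table of proportions for each listener and compute Euclidean distances between settings within it. Correlate the 28 unique distances between every two listeners, leaving out the diagonal. Report that mean as agreement on which settings sound alike, and your original figure as shared vocabulary.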